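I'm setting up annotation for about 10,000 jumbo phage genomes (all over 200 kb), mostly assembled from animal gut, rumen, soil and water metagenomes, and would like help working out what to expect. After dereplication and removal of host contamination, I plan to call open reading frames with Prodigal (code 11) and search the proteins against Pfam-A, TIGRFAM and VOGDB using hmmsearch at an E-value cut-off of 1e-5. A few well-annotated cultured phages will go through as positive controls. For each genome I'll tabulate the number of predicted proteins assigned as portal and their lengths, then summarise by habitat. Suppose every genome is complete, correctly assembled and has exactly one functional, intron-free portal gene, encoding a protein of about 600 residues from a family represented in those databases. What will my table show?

Prodigal's code 11 assumes that TAG, TAA and TGA all mean stop. That holds for most bacteria and familiar cultured phages, but some large phages, notably gut lineages such as Lak, read TAG as glutamine, and others read TGA as tryptophan. Your positive controls will probably pass without testing this assumption.

A 600-residue portal has roughly 20 to 30 glutamines, so even modest TAG usage introduces several false stops. Prodigal will then call fragments. Several may each pass 1e-5, while short or poorly conserved pieces will be missed. Sequence divergence alone should matter less, since you have stipulated that the family is represented.

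Most genomes should therefore show one portal of about 600 residues, but a recoded minority will show two or more short portals, one truncated portal, or none. These will probably concentrate in gut and rumen samples, creating a false habitat difference in portal number and length.

Call genes under codes 11, 15 and 4, or use Prodigal-gv, and choose the code per genome. A rise in coding density from roughly 70% to 90%, with adjacent portal fragments merging into one gene, is the giveaway. Count each protein once across the three databases before summarising.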